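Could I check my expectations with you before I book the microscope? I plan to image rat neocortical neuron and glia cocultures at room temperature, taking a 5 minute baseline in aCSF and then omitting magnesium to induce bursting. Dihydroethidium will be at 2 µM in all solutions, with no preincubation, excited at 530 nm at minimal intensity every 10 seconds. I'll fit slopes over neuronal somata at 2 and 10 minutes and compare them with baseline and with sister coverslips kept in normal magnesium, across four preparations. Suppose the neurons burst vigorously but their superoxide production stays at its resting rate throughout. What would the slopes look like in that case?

Oxidised dihydroethidium accumulates and binds nucleic acids, so it's the slope that reports the production rate. Resting production should give a steady climb, and the dye doesn't respond directly to calcium or spiking.

I do wonder about skipping preincubation, since dye still entering the cells could make the baseline shallow and later slopes steeper. But it crosses membranes quickly in a monolayer, and its concentration stays at 2 µM through the solution change. Any lag should mostly affect the start of the baseline, and your sister coverslips will share it on the same clock. They'll also share any photo-oxidation, which should be slight with such gentle illumination. So I wouldn't expect a difference between the conditions from that.

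You should see fluorescence rise gently and roughly linearly, with no upward bend when bursting starts. The slopes at 2 and 10 minutes would both be positive, about equal to baseline, and indistinguishable within experimental scatter from those in normal magnesium.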